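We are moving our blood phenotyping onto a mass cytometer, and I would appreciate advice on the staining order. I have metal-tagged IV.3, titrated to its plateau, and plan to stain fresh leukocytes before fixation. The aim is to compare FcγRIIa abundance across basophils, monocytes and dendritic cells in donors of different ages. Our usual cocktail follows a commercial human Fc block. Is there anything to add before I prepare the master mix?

Yes, add an FcγRIIb blocking step to every sample. Whatever its tag, IV.3 at plateau also binds FcγRIIb, inflating the signal most on cells such as basophils. Generic Fc block does not prevent this, though you can keep yours if it preserves detection. Incubate cold cells with untagged aglycosylated 2B6 at 10 µg/mL for about 15 minutes, then add the cocktail without washing or reducing IV.3. Other groups' findings are mixed, so compare aliquots with and without 2B6. B cells should lose nearly all their signal and monocytes should keep theirs.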